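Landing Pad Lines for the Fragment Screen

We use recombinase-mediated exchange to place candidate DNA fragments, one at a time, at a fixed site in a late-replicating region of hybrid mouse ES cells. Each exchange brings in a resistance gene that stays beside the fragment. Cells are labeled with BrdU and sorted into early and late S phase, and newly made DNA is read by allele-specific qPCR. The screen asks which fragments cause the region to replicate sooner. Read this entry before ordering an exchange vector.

1. Drive the resistance gene with human PGK. This choice affects every line in the screen. The familiar mouse PGK promoter can advance a late domain even with a transcript of about 2 kb, and CAG can advance it more. Inert fragments could then look active, and real effects could be hidden. Human PGK supports selection and leaves most sites undisturbed.

2. Align the vector's promoter against both species' sequences. A map labeled "PGK" does not tell you which one you have.

3. Keep the marker transcript short, end it with a polyA signal, and aim it away from long genes. Elongation is the likely cause of the shift, and even human PGK can advance timing when it drives a very long transcript.

4. Keep the pad on one allele, and exchange in an empty vector as a control. The homolog provides an internal reference, while the empty vector reveals what the marker does alone.

5. Place allele-specific amplicons about every 50 kb and calculate log2(early/late) in biological replicates. The advance is (pad allele minus homolog) in the exchanged line, minus the same difference in unedited cells. This removes natural differences between homologs. Test each position and the domain mean.

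6. Require the empty vector's advance to fall within replicate variation. The promoter ranking comes from a single locus and cell type, and no expression level is known to be safe everywhere. If a decision depends on seeing no shift, use multi-fraction Repli-seq, because two fractions can miss small changes in very late DNA.

7. Sequence nascent RNA by allele in the control and the fragment lines, since polymerase can run past a polyA signal. Redesign or excise the marker if the control moves. If a fragment raises transcription, remove the marker and measure again before calling its timing effect independent.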